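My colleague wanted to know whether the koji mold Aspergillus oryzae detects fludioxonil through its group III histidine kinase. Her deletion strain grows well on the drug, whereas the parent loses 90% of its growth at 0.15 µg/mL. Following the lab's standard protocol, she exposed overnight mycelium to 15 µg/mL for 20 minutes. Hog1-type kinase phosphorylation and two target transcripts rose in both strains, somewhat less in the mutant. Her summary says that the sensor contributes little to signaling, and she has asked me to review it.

Results like these can arise when a drug acts through its sensor at low concentrations but reaches the same pathway by another route when present in excess. The mutant can remain resistant throughout, because brief signaling and sustained growth inhibition are separable. Her dose was 100 times the parent's IC90, the concentration that reduces growth by 90%, so the summary may badly understate the sensor's role.

She should repeat the experiment in both strains with vehicle and 0.15, 1.5 and 15 µg/mL, holding culture age, medium and exposure constant. Both readouts should be compared with each strain's own vehicle control and with the untreated parent, since a deletion can shift the baseline.

The verdict belongs to the lowest doses that clearly activate the parent. If the mutant is flat there but still responds to osmotic shock, she can report sensor dependence over that range, with partial bypass above it. If it responds normally there too, her conclusion gains support. For now, she has shown only that some signaling survives the deletion at 15 µg/mL.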